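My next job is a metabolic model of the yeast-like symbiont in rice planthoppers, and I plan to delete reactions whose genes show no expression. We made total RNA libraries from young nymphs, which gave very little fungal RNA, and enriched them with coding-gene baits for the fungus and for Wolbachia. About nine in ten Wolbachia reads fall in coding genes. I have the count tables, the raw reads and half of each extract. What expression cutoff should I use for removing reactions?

Counts like yours come from whatever survives the capture washes, and for a eukaryote that can include a great deal of rRNA. It maps to repeated loci, so counting software usually drops it silently. Despite your clean Wolbachia data, perhaps only 20-30% of fungal-mapped reads are countable, probably nearer 20% with so scarce a target. Any cutoff could then delete working reactions whose weak transcripts were simply missed.

Other groups have had varying outcomes, so inspect your own reads first. Remap the poorest sample against insect, fungus and Wolbachia in one reference, with multimappers retained, and tabulate the fungal coding and rRNA shares. Exclude supposed coding genes that overlap rRNA.

If ribosomal reads dominate, put the remaining RNA through poly(A) selection and repeat the fungal capture, expecting around 50% to count. Keep your existing Wolbachia data. Size the run as wanted counts / (fungal-mapped fraction × coding fraction), with headroom for duplicates.

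Choose a cutoff only when subsampling shows that gene detection has flattened. Until then, leave undetected reactions in the model and mark them uncertain.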